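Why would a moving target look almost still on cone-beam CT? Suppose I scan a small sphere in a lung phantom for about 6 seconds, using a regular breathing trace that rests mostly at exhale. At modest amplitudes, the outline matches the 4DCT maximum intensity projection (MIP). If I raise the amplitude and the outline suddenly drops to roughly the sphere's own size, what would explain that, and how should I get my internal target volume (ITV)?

A scan lasting about one breath can under-represent positions that the target occupies only briefly. Combine that fast acquisition with large, exhale-weighted motion, and the contourable envelope can collapse, losing about two-thirds of the MIP volume.

The combination responsible is known, but the details are less certain. The inhale positions probably appear in too few projections to reconstruct clearly. The suddenness may come from contouring, with a gradually fading tail slipping under the threshold all at once.

For a solid 2 cm sphere with regular cos⁶ motion on Ethos HyperSight, collapse begins between 10 and 15 mm amplitude, measured from center, and can appear by 10 mm with metal artifact reduction. It occurs at periods of 4–8 seconds, and changing the reconstruction algorithm does not prevent it. Your target and contouring might put the transition elsewhere.

Here is how to get the volume.

1. Rescan for about 60 seconds. This costs some imaging dose, but in that setup it closely recovers the MIP volume for regular motion up to 20 mm amplitude.
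2. Threshold at −600 HU, then edit by hand at level −375 HU and width 625 HU.
3. Register to the 4DCT on the phantom body and compare your outline with the MIP.

To find your own limit, take three fast scans and one slow scan with your smallest target and largest exhale-weighted motion. Contour them blind at your usual threshold and a lower one, and compare with the known path. If only the lower threshold recovers the path, revise and validate your contouring. If only the slow scan does, retest at smaller amplitudes.

Check any fast scan against 4DCT or a slow scan before defining a free-breathing ITV, and never shrink the ITV on the fast scan alone. For your large motion, use the slow scan and keep the 4DCT volume.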